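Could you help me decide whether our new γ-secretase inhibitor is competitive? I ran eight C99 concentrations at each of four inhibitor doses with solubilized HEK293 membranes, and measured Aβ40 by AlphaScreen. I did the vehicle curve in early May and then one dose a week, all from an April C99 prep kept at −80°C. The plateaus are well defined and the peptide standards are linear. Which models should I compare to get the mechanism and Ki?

Repeat the curves side by side with newly purified C99 before comparing models. Your mechanism depends on whether Km shifts, and Km depends on the low-substrate points. Once C99 has been frozen, particularly for over a week, those points can scatter, lag or jump despite a strong plateau. Each of your doses also had substrate of a different age, so storage could mimic or hide an inhibitor effect.

The suspected cause is aggregated Aβ linking donor and acceptor beads, which peptide standards do not reproduce. The evidence is qualitative and from one laboratory, and the size and direction of the Km error are unknown, so you cannot correct the old curves.

1. While purifying C99, solubilize membranes in freshly made 1% CHAPSO, dilute, and preincubate for two to three hours at 37°C.
2. Elute, neutralize and quantify the C99, then immediately start vehicle and all doses together at 0.25% CHAPSO. This step matters most.
3. Use an incubation chosen from a time course, allowing for an Aβ40 lag of roughly 10 minutes, and read promptly.
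4. Dilute to below 5 nM C99, which otherwise competes for the N-terminal antibody, and match the standards. If Aβ drops below the linear range of roughly 0.25–20 nM, dilute less and calibrate at that C99 level.
5. Serially dilute actual reactions, including low-substrate ones with and without inhibitor. Calculated Aβ times dilution factor should be constant within replicate error. If no range passes, purify again and repeat.
6. Fit each validated curve to v = Vmax[S]/(Km + [S]), then compare inhibition models globally.

Competitive inhibition multiplies apparent Km by (1 + [I]/Ki) and leaves Vmax unchanged. Pure noncompetitive inhibition divides Vmax by that factor and leaves Km unchanged. If both change, consider mixed or uncompetitive models.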